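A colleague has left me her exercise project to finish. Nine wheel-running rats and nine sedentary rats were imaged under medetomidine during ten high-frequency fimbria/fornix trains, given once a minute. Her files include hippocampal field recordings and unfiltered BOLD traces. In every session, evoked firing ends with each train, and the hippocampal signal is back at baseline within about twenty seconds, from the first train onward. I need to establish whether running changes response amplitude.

This is the sort of protocol where I have to think before taking a group mean. The opening train can set off afterdischarges, often in about half of sessions, leaving hippocampal BOLD raised long afterwards. Those sessions also give bigger hippocampal responses late in the run. If one group happens to contain more of them, the comparison shifts by the difference in their fractions multiplied by the amplitude gap between states. That would call for classifying sessions by their first response and comparing like with like.

Here, though, the first response recovers promptly in every rat, and the traces are unfiltered, so no tail has been processed away. The electrodes agree, as firing stops when stimulation does. Both afterdischarge fractions are zero, and any split would be arbitrary.

So I will carry on with the ordinary analysis. Each response becomes a percent change from the 12 seconds preceding it. I'll average the steady trains, five to ten, into one value per rat, then compare all nine runners with all nine sedentary animals and give the difference with its confidence interval.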